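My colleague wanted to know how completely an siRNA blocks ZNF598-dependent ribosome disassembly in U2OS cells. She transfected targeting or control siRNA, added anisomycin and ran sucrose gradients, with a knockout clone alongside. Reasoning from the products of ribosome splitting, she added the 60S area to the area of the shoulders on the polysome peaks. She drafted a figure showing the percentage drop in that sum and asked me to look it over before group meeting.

The figure is likely to understate her knockdown. The shoulders are halfmers, mRNAs bearing an additional 40S subunit, and anisomycin goes on producing them when ZNF598 is absent. Some may come from splitting, but she cannot assume they all do. If they supplied half her sum and stayed constant, even perfect inhibition could lower it by no more than half. Normalising halfmers to the knockout would not rescue them, since a tiny denominator magnifies noise.

Her sum also omits two useful signals. Without ZNF598, stressed cells retain more polysomes and accumulate less 80S, as well as less 60S. The 80S peak belongs in the analysis even though simple splitting would not predict it.

I recommended the following revision.

1. Collect control, knockdown and knockout profiles with and without anisomycin, in biological replicates. Start near 500 nM and choose the exposure time that best separates the controls.
2. Measure polysomes, 60S and 80S as shares of total ribosomal absorbance. Mark off halfmers identically throughout and give them their own panel.
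3. Obtain Δ for each share by subtracting the matched unstressed value from the anisomycin value.
4. Compute inhibition as 100 × (Δcontrol − Δknockdown)/(Δcontrol − Δknockout). The knockout may still respond, so its Δ must be measured.
5. Average the readouts with control separation well above noise, check their agreement, and take uncertainty from the independent cultures.

She should also compare the unstressed traces, because an siRNA that reduces ribosome loading could pass for an inhibitor of disassembly. If they have shifted, harringtonine runoff with puromycin labelling will assess elongation, which peak ratios alone cannot do. Transfecting the knockout tests specificity, as an effect through ZNF598 should vanish there.

Finally, the composite is provisional, with support from deletion in just one neuroblastoma line. Her own controls must show that these directions hold in U2OS cells.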